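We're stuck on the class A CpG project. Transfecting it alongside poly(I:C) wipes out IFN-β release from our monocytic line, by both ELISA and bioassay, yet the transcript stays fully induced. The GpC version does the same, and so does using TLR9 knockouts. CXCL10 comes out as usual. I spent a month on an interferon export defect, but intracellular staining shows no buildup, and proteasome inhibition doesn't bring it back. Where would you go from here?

I'd test for global translational shutdown. In monocytic cells, transfected oligos with poly-G tails can cause this independently of TLR9, silencing IFN-β while CXCL10 keeps being translated. The mechanism is unknown.

Compare poly(I:C) with and without oligo at 2, 4 and 8 hours, giving 10 µg/ml puromycin for the last 10 minutes and blotting for incorporation against total protein. Include untreated and cycloheximide controls, plus an oligo with thymines replacing the terminal guanines. Measure viability too, since it often falls. Phospho-eIF2α and RNA integrity can reveal PKR and RNase L activation, but normal results don't exclude shutdown.

Then run IFNB1 and CXCL10 qPCR across polysome fractions at 8 hours, spiking each with equal foreign RNA. Polysome loss, with IFNB1 shifting lighter and CXCL10 heavier, indicates shutdown with selective escape.

If translation is normal, add recombinant IFN-β to oligo-treated cultures and measure recovery, since binding or extracellular loss could fool both assays. If that's normal too, try lysosomal inhibition with bafilomycin and blot lysates for IFN-β.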